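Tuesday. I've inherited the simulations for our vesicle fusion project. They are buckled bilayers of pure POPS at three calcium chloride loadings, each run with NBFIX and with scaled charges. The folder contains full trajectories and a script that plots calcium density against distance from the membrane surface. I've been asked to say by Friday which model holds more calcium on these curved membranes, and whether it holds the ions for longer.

The script tells me where ions sit, but at any given depth some could be gripping a lipid and others surrounded by water. NBFIX changes exactly that balance, so even perfectly matching curves wouldn't answer the question. I need contacts.

Which oxygens should I use? Phosphate and ester carbonyl would cover phosphatidylcholine, but serine adds a carboxylate that NBFIX calcium may favor. I'll include all three groups.

I'll start with a 0.325 nm cutoff and check it against each model's first calcium–oxygen radial distribution minimum. Then I'll count unique ions inside it in each frame, allowing for periodic boundaries, and divide the average by the lipids in both leaflets. My horizontal axis will be 55.5 M times the calcium-to-water ratio farthest from the buckle, since equal loadings can leave unequal amounts in solution.

I mustn't assume NBFIX will come out lower. It does on phosphatidylcholine, but on curved pure PS it can bind more, and the evidence there is limited. I'll also time the contacts, check that ions keep exchanging, and compare both quantities at matching bulk concentration.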